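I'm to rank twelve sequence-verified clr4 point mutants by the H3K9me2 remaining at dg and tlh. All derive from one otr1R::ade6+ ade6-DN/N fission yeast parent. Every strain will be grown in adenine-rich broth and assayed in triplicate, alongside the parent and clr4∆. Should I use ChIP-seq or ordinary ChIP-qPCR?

Antibody background is the obvious concern, but clr4∆ will define it.

Ranking reporter strains makes me wary, since an indirect signal's extreme needn't mean complete loss. For unknown reasons, clr4∆ can be pink with ade6-DN/N though nearly white with ade6-m210, and whiter colonies may have chaperone or pigment defects. Labs disagree, so someone picking colonies should check their clr4∆ and match it.

That trap requires a decision based on color, however, and I'm making none. All twelve go forward, and I'm measuring the mark itself.

So the choice comes down to scope, and two known regions don't justify sequencing. I'll run ordinary ChIP-qPCR, normalize dg and tlh to act1, and rank the mutants on those values.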